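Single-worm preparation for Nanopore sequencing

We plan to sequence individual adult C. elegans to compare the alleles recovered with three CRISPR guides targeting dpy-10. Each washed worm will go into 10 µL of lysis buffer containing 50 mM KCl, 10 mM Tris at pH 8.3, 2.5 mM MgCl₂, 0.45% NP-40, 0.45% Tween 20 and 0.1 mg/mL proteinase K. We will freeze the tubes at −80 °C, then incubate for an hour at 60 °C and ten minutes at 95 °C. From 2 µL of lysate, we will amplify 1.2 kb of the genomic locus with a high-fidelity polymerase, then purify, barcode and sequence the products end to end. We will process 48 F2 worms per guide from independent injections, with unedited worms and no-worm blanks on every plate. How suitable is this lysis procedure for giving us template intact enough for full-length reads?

The molecules passing through the pore will be PCR products, so the lysate only has to supply enough genomic copies that are unbroken across 1.2 kb. That is a modest demand. An adult has about a thousand somatic nuclei plus its germ line, and a fifth of the lysate should contain hundreds of copies of dpy-10 even with imperfect recovery.

The step most likely to damage them is the ten minutes at 95 °C, since heat causes depurination and strand breaks. That would matter if you wanted to sequence long native DNA, but a short incubation in this buffer should leave most stretches of your length intact. Denaturation itself is harmless, as the PCR begins by separating the strands anyway. Nucleases could in principle use the magnesium, but they are inactive while the tube is frozen, and proteinase K at 60 °C should destroy them quickly. A single freeze helps open the cuticle and is unlikely to cause meaningful shearing on this scale.

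Carryover is also unlikely to trouble you. Active proteinase K would digest the polymerase, which is why the final heating step is there. The salts and nonionic detergents are ordinary PCR ingredients, diluted roughly tenfold or more in a typical reaction, and your purification removes them before barcoding. With hundreds of starting copies, chance loss of one allele from a heterozygote should be negligible too. A deletion that removes a primer site would go unseen, but that is a property of the amplicon and would happen with any extraction method.

Your controls cover the remaining practical worries. The unedited worms will show whether lysis and amplification worked on each plate, and the blanks will reveal contamination. Column purification would add handling and risk losing much of the tiny amount of DNA, with little to gain in return.

I am confident that this procedure is well suited to producing full-length 1.2 kb reads. Go ahead as planned.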